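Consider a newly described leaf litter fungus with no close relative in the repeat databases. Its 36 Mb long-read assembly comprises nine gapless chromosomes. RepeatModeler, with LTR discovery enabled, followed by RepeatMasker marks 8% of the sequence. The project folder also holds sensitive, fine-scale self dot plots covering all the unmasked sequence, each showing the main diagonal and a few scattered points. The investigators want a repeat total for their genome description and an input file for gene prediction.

Report the 8% and softmask with the existing RepeatMasker intervals. To do so, convert the hits to zero-based BED, merge overlaps, and divide the covered length by assembly length. Pass the same intervals and the original assembly to `bedtools maskfasta -soft`.

A total obtained this way can be much too low when an assembly contains long satellite arrays. Library discovery is aimed at dispersed elements, and RepeatMasker's own tandem search is aimed at short units, so such arrays may remain unmasked. They are then recovered by running Tandem Repeats Finder on a copy with the interspersed repeats hardmasked.

In this fungus, however, the unmasked sequence has already been examined. An overlooked array would appear in a self dot plot as a dense square or a stack of lines parallel to the diagonal. The plots cover the whole remainder and contain neither pattern, so there is no substantial body of tandem sequence for another search to recover. The investigators can record their library and software versions and proceed to gene prediction.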